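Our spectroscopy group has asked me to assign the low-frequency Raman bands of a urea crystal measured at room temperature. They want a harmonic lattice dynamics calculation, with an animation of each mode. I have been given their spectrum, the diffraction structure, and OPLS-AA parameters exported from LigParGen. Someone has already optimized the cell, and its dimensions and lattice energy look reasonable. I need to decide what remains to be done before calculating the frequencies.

Calculated lattice modes come from the curvature of the energy around one minimum. Nothing in that calculation asks whether a warm crystal would stay there, so I could produce tidy modes for a structure the model abandons within nanoseconds. Good optimized dimensions and a believable energy would not warn me.

With these parameters, that is what I expect. LigParGen's freshly calculated charges make it a different model in practice from tabulated OPLS-AA, and its urea loses crystalline order at room temperature, becoming dense and amorphous. Overly strong charges are the leading explanation, although the evidence is limited to short simulations.

So dynamics comes first. I will list the oxygen, nitrogen and hydrogen charges from both sources. For each model, I will hold a periodic crystal of 5 × 5 × 5 cells at 300 K and atmospheric pressure for a minimum of 10 ns, with uncoupled box lengths. Jumbled, motionless molecules will disqualify a model. I will calculate modes with one that keeps the measured packing, and then judge its frequencies separately against the spectrum.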